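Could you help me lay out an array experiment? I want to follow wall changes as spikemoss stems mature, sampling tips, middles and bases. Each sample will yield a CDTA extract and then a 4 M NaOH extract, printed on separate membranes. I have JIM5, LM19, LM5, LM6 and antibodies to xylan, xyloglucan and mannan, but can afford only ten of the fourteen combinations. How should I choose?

Whenever you omit a combination, you are betting that it holds little signal. Such bets usually rest on the customary names of fractions, yet those names record how familiar materials behave. In a different material, the supposedly empty fraction can hold most of the target.

Custom would send your four pectin antibodies to the "pectin fraction", CDTA. You would then be tracking a small remnant of the signal along the stem, and could overlook the changes you're after. Spikemosses release homogalacturonan, galactan and arabinan epitopes chiefly into NaOH, a pattern that remains unexplained.

Spend seven combinations putting every antibody on NaOH. JIM5 is the tempting one to cut, given its preference for partly esterified pectin, but it does detect homogalacturonan in these 4 M NaOH extracts. LM19 will help show whether it misses any in your hands. The three hemicellulose antibodies need nothing further, as their spikemoss signals lie almost wholly in alkali. Use your remaining three combinations for JIM5, LM5 and LM6 on CDTA, with spots representing equal starting wall mass, to establish the extraction pattern at each age.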